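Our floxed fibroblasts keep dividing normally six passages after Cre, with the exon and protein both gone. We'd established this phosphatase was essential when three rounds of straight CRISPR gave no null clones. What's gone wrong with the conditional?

Probably nothing has gone wrong. With the exon and protein gone for six passages, your best evidence says the phosphatase is dispensable for division in these fibroblasts under these conditions. Failing to recover CRISPR nulls never established essentiality, since poor guides, extra gene copies or poor cloning give the same result.

Look back at the CRISPR genotypes. Mostly wild-type alleles suggest poor editing, whereas efficient editing with an in-frame or intact allele in every survivor suggests real selection. In that case, the gene may matter for growth from single cells, or only in the line used for CRISPR, particularly if the two were immortalised differently.

The quickest test is to plate Cre-treated and control cells at clonal density, count colonies after 10 to 14 days and genotype several. Healthy null colonies settle it, while a cloning defect rescued by the cDNA would reconcile both results. Alongside, follow a fresh deletion through its first two weeks, using Cre-treated wild-type cells as a control, because a stall followed by recovery would suggest adaptation.

If your antibody recognises only the deleted region, check by RT-PCR for an in-frame product that retains the catalytic domain. Otherwise, freeze early vials and treat these as viable nulls.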